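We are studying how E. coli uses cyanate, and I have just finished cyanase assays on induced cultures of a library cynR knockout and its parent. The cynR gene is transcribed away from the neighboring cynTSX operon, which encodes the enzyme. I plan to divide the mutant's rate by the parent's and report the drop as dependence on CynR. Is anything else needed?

Yes, you need the coordinates of the deletion. Library knockouts sometimes extend into a neighbor, and losing the operon's promoter would lower cyanase regardless of what CynR does. Your ratio cannot separate those explanations.

Look up the primers used to build the strain and match their homology arms to the parent sequence. Treat everything between the arms as missing. Using a current annotation, check both strands for overlap with the operon's genes, promoter, ribosome binding sites and CynR binding sites.

Should you find damage, present the existing result as a combined disruption. Then construct a deletion confined to the interior of cynR, preserving the intergenic DNA, and verify both ends by sequencing. Simply removing the resistance marker will not help.

Once you have a clean strain, run it with the parent, a cynS knockout and an unrelated mutant with the same marker. Report (parent − clean ΔcynR) / (parent − ΔcynS), provided background rates are alike. Confirm that a plasmid carrying only cynR brings activity back. Your original conclusion may survive, but it needs an intact target behind it.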